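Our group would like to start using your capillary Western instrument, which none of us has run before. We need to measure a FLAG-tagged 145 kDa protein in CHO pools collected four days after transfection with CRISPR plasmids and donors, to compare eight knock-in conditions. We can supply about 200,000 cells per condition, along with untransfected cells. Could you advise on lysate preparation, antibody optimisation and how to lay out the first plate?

Your 200,000 cells per condition should be enough if the lysates are concentrated. First, check whether your Cas9 is FLAG-tagged, as in pX330 and PX459. At about 160 kDa, it can persist at day four and overlap your target. If so, use untagged Cas9 or passage the pools until roughly day 10 to 14.

Wash the cells in PBS and lyse each pellet in 20 µL of cold RIPA with protease inhibitors for 20 minutes. Clear, measure by BCA and aim for about 1 mg/mL. Dilute in 0.1x sample buffer, mix four parts with one part 5x fluorescent master mix, and heat at 95 °C for five minutes. Each well takes about 3 µL.

Use the first plate for optimisation, with the 12 to 230 kDa module and default settings. Bring a known FLAG-positive lysate, since knock-in signal may be faint. With 25 capillaries, run the ladder, then positive control, your most promising pool and untransfected cells, each at 0.2 and 0.8 mg/mL with anti-FLAG at 1:10, 1:50 and 1:250. Use the remaining six for no-primary, Cas9-only and donor-only controls.

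Choose a near-saturating antibody dilution with low background and a loading where signal scales with input. Then compare all eight conditions in duplicate, normalising peak areas to total protein. Confirm the best by junction PCR.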